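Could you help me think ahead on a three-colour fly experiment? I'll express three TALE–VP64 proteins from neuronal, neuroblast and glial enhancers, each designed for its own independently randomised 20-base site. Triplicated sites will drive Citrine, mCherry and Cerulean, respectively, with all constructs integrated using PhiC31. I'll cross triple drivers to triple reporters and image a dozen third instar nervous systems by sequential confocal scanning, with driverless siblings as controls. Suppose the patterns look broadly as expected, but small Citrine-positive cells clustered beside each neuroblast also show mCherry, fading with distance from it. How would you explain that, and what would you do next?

A TALE reads DNA at one base per repeat, and VP64 activates the adjacent reporter while the TALE is bound. Fluorescence outlasts enhancer activity, because the TALE, the reporter mRNA and especially the fluorescent protein all take time to disappear. A larval neuroblast divides roughly every hour or two, passing cytoplasm to a ganglion mother cell, which typically divides into two neurons. The youngest progeny lie beside the neuroblast, with older ones displaced further away.

Your double-positive cells are therefore most likely newborn neurons that have switched on Citrine while retaining mCherry, and perhaps some TALE, from the neuroblast. This is perdurance. Distance stands in for age, so the red signal fades as it is diluted and degraded.

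Could the neuronal TALE be binding the mCherry reporter's sites instead? TALEs can tolerate a few mismatches, but independently randomised 20-base sites should differ at about 15 positions, far too many for that. Cross-activation would also make mCherry track Citrine throughout the nervous system, including mature neurons far from any neuroblast. A gradient centred on each neuroblast doesn't fit, so I wouldn't redesign the sites.

Next, I'd stain for Deadpan to mark neuroblasts and Elav to mark neurons, using a far-red channel in separate preparations, and plot mCherry intensity against distance from the neuroblast. Expect a large, red, Deadpan-positive cell beside small Elav-positive cells with progressively less mCherry. Fluorescent in situ hybridisation should show mCherry transcripts confined more tightly to the neuroblast and its newest daughters than the protein is.

If you need a sharper neuroblast label, destabilise mCherry with a degron, accepting a dimmer signal. Otherwise, keep the system as it is, since the red trail shows you which neurons each neuroblast has produced most recently.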